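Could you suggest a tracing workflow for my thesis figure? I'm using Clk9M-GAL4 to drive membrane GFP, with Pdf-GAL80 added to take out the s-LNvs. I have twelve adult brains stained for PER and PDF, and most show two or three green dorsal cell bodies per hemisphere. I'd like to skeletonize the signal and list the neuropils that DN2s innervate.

Identify those cell bodies before you skeletonize anything. This combination usually labels only one DN2 and sometimes labels DN1as, so tracing everything could merge different neurons.

Make a sheet covering every cell type of the parent driver, including DN1as and s-LNvs. Expressing Pdf does not guarantee silencing by Pdf-GAL80. Repression can fail across a whole group, as happens to CRY-positive s-LNvs with Clk206-GAL4 and cry-GAL80. Score each brain by position, PER and PDF, and cross off a group only when you see that it lacks GFP.

Where a DN2 is labeled alone, trace it directly. Elsewhere, mark the neighbors first. DN1as have anterior dorsal somata and branches in the posterior lateral horn and around the calyx. A missing descending fiber doesn't rule them out. Any s-LNv fibers will be PDF-positive and rise from the accessory medulla.

Call the leftover branches provisional DN2 fibers, and leave tangles unassigned. Before listing neuropils, verify the endpoints with a DN2 split-GAL4, checking its somata too. Use 20xUAS-6xGFP if it is faint.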